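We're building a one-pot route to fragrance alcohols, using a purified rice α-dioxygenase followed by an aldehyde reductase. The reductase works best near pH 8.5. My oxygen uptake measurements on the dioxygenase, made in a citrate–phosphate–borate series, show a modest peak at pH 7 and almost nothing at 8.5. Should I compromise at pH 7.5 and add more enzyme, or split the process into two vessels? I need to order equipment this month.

Each point on your curve comes from the enzyme responding both to pH and to the substances that set it. All of yours contained phosphate, which can cost α-dioxygenases much of their activity. That penalty may vary with pH, so the apparent mismatch with your reductase might disappear in another buffer. Hold the order and remeasure.

Prepare 0.1 M acetate at pH 6, Tris–HCl from 7 to 9 including 8.5, and glycine–NaOH at 9 and 10, each titrated at process temperature. Stay away from PIPES, HEPES and MOPS for now, as they may also inhibit. Keep substrate and detergent constant, and check the pH after each run.

Evidence across this family is sparse, so test your old mixture directly against Tris at pH 7 and 8.5, and Tris against glycine at 9. Compare absolute rates, with one line per buffer.

If activity holds at 8.5, try both enzymes together there and calculate loading from the new rates. Consider a compromise pH or two vessels only if the drop persists in two separate buffers.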